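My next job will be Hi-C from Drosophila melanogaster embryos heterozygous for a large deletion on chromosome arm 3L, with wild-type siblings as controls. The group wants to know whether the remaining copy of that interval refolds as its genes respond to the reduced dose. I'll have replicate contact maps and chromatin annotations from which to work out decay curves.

That copy also loses its pairing partner, which matching depth won't address. Slower decay is known for the lone male X but isn't established for deletions, so I'll check.

At equal coverage, I'll fit log-log slopes over 50–375 kb, keeping active and inactive chromatin apart, and compare the interval with paired regions and with itself in the siblings. Nothing beyond replicate scatter means proceeding normally. A change in active chromatin alone means examining activity first. A change in both means pairing stays a candidate, and I'll request a separate perturbation before claiming a dosage response.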